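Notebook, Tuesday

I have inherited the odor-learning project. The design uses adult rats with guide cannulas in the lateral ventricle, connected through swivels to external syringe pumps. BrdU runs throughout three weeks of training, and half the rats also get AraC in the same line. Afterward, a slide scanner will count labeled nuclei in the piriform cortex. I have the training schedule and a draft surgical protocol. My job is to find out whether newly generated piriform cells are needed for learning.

Before training any rats, I must show that AraC lowers piriform counts when BrdU is given systemically. The piriform cortex is far lateral, and drugs infused into the ventricle in this way act mainly on progenitors near its walls. An external pump feeds the same fluid space as an implanted one, so the hardware gives me no reason to expect better reach. Neither does running it for weeks.

As drafted, the experiment could give me empty control images and normal learning without ever exposing the relevant cells to either drug. Some cells might migrate in from near the ventricle, but I do not know where most of mine divide. I will assume the infusion misses them.

First, I will leave only AraC or vehicle in the syringes. Both pilot groups will get one intraperitoneal BrdU injection each day for the full three weeks. The usual 50–200 mg/kg is just a starting range, and I want the lowest dose that gives steady counts while preserving weight gain. Daily pulses miss some divisions, so my numbers will be relative.

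Next, I will scan both the piriform cortex and the anteroventral periventricular nucleus. The latter tells me whether AraC worked where it should. For each, I will divide the AraC mean by the vehicle mean and subtract that ratio from one to get knockdown.

Then I can decide. Knockdown at both sites lets the training study begin. Knockdown at neither sends me back to the lines, cannulas and dose. Knockdown only beside the ventricle means I am probably missing the piriform progenitors, so I would propose local infusion with its own validation, or a different target.

The evidence on reach is qualitative and does not settle this particular cortex, which is why I need the pilot. Even if it succeeds, I cannot pin a learning deficit on piriform cells alone, because periventricular regions will be suppressed too.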